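Excluding CD45-positive cells discards some real circulating tumor cells

In patient blood, some circulating tumor cells (CTCs) stain for the leukocyte marker CD45. In metastatic colorectal cancer, at least some CD45-positive, EpCAM-positive cells carry copy-number alterations, as CD45-negative CTCs do and leukocytes do not. The usual CD45-negative gate throws these tumor cells away.

Imaging also shows CD45-positive CTCs in lung, liver, breast, pancreatic and nonmetastatic colorectal cancer. They make up roughly 20–40% of imaged CTCs in some colorectal and lung settings, but the share elsewhere ranges from none to most, and imaging alone can miscount leukocytes as tumor cells. Some patients have only CD45-negative CTCs in a given draw. Allow for CD45-positive CTCs in other cancers too.

Leukocyte extracellular vesicles are one route by which cultured tumor cells pick up CD45 within hours. Vesicles are a likely source in patients, although direct contact or cell fusion could also supply it. The advice is the same whichever applies.

A workable recipe starts with Fc-blocked mononuclear cells from 5 mL of blood, without CD45 depletion. Mark leukocytes with CD3, CD14, CD16, CD19, CD20 and CD56 in one lineage channel, and collect live, lineage-negative, EpCAM-positive cells. Keep CD45 in its own channel, only to subdivide EpCAM-positive cells. This is a partial rescue of CD45-positive CTCs, with unmeasured losses and purity.

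CTCs in some metastatic breast cancers also carry CD3 and sometimes CD14, and some imaged pancreatic CTCs carry CD16. Therefore, keep lineage-positive, EpCAM-positive events separately. Some are not tumor cells, so image them, and ideally compare their single-cell copy-number profiles with the patient's leukocytes, before counting or discarding them. Sort extra candidates, because about three quarters can fail sequencing quality control.

To check your samples, stain equal volumes of fresh blood from several patients and healthy donors. Image live, nucleated, EpCAM-positive, CD45-positive singlets in both lineage groups. If single tumor-like cells exceed healthy background, report each subset as candidate CTCs, confirming by copy-number profiling where possible. If events are absent, match background, or are leukocytes or doublets, count no CD45-positive CTCs. Before trusting an empty gate, confirm recovery of spiked tumor cells grown for about 16 hours across a permeable insert from leukocytes and verified as CD45-positive and lineage-negative.

By default, record CD45 without excluding on it, and keep both lineage groups even after a negative sample.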